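A hasty reader of recordings from resting sensory neurons would dismiss a peptide that unhooks the sodium channel Nav1.8 from its anchor, because conductance doesn't fall. In sensitized neurons, however, it does. Sensitization probably sends extra channels to the surface, where they need anchoring to escape removal.

In general, disabling something reveals little while the cell is making few demands on it.

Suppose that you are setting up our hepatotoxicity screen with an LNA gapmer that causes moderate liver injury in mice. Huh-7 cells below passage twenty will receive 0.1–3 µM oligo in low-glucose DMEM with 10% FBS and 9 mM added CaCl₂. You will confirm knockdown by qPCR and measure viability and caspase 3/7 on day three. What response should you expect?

These cells, like the resting neurons, are under little pressure to use the machinery at risk. The gapmer takes the peptide's place, and mitochondria probably take the anchor's. Even low-glucose DMEM supplies about 5.5 mM glucose, so glycolysis can cover for impaired respiration. Expect that toxicity may be faint despite good knockdown, and that similarly harmful candidates could pass.

Whereas the neurons need a brief added stimulus, these cells need their alternative fuel withheld throughout dosing. Replacing glucose with galactose can bring out much clearer death and caspase activation, although the gain for any new sequence must be measured.

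1. Prepare glucose-free DMEM with 10 mM galactose, 10% FBS and 9 mM added CaCl₂, plus a matched glucose medium.
2. Run the dose series in both, including a tolerated gapmer.
3. Sample between days two and five, and distrust early negatives.
4. Divide background-subtracted signals by those of oligo-free cells in the same sugar and calcium.
5. Accept the run only if untreated galactose cultures are healthy and the toxic and tolerated oligos separate.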